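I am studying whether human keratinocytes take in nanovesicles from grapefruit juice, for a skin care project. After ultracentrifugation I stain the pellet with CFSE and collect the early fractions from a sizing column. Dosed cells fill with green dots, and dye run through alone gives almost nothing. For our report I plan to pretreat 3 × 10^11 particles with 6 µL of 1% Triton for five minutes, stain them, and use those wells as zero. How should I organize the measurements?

Don't assign those wells a value of zero yet, because they could be about as bright as the others. Your dye attaches to protein, and your column passes large objects into the early fractions whether or not they have a membrane. Both unlysed vesicles and protein clumps can make green dots.

Start with the detergent supply. For particles around 100 nm, multiply the microliters of 1% Triton by 10^11 and divide by the particle number. You have about two detergent molecules per lipid, which may be too few. Try tenfold more volume and a longer incubation alongside your current recipe.

Then do the most important part, which is to examine what leaves the column. Count particles, read fluorescence and take electron micrographs, with and without Triton. If you still see bilayers, lysis was incomplete. If fluorescent particles remain without bilayers, suspect aggregates, purify on a density gradient and look again.

Keep your dye-only sample, and add plain buffer and unused culture medium taken through the whole procedure. These reveal carryover, autofluorescence and medium particles, but say nothing about clumps from the fruit.

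Split one preparation evenly and give the cells the same volume of each eluate. Include serial dilutions of the untreated one to prove that your imaging would notice a large decrease.

Set a threshold from the blanks, leave out big autofluorescent debris, and measure the area above it. Compute 100 × (Triton − dye-only) / (untreated − dye-only) for each independent juice preparation, and give a confidence interval.

A small percentage points to a detergent-sensitive source. A large one neither establishes nor rules out vesicle uptake, so write "cell-associated CFSE-labeled material" until you can explain it. The warning rests on limited work, chiefly with tumor vesicles, and my suggestions are not proven fixes. Your eluate checks will show how grapefruit behaves.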